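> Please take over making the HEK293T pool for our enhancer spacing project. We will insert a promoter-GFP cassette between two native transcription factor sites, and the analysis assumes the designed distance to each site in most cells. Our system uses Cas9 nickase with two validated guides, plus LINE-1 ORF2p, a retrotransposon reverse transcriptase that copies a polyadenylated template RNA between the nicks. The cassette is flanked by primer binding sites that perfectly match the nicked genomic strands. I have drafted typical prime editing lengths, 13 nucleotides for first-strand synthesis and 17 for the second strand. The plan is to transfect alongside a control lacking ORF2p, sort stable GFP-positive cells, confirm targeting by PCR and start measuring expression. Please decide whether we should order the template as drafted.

The project needs both insertion junctions to be exact in most cells, so the draft has to be judged on precision as well as yield. Poor nicking is an unlikely problem because the guides are validated. Lingering template expression should fade before stable cells are sorted, and the control lacking ORF2p will reveal background. Severe truncations, which are common with LINE-1, would mostly remove the promoter or GFP and be lost in the sort.

The borrowed primer binding lengths are harder to defend. In prime editing, the guide holds a short binding site right beside the nick. Here the template is a separate, long RNA, so a 13-nucleotide match has to find and hold the genomic strand without that help. That alone might only reduce efficiency, which sorting could rescue.

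However, ORF2p has another way to start. From known LINE-1 biology, it binds the poly(A) tail and can begin copying there with very little primer pairing. If the designed pairing is weak, that route could compete, adding a variable A tract, any downstream template sequence and a duplicate of the binding site. At the other end, second-strand synthesis can be resolved through microhomology or end joining, causing further gains or losses. Perfect complementarity therefore permits the designed junctions without enforcing them.

Would the planned checks notice? Such cells could carry an intact cassette, fluoresce stably, depend on ORF2p and give a positive targeting PCR. Small shifts would be hard to see on a gel, yet five base pairs rotate a bound factor by about half a helical turn. The pool could pass every check while averaging over different spacings. This is a substantial risk, although its frequency cannot be predicted from the design.

The template should not be ordered as drafted. Order it with both binding sites extended to roughly 40 to 50 nucleotides, keeping the intended junctions unchanged. Since longer pairing is only a reasonable bet, sequence individual molecules spanning both native sites in the sorted pool, and begin expression measurements only if most insertions have both designed distances.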